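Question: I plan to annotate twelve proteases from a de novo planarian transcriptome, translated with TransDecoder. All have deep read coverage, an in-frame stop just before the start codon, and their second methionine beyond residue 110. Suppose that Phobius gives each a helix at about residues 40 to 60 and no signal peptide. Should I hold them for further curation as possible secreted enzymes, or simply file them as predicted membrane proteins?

Best answer: An early helix behind a computer-chosen start can be misleading, because padding the front of a sequence changes how its features are read. TransDecoder sometimes begins upstream of the real start, shifting a signal peptide inward until Phobius calls it transmembrane. Such proteins are recovered by trimming to the methionine just upstream of the helix and predicting again.

That explanation requires a later, true start between the assigned one and the helix. Your proteins have no methionine there: the next lies well beyond the hydrophobic stretch, so starting from it would remove the stretch altogether. The upstream stops also show that these reading frames aren't running off the transcript's edge.

So take your second option. Accept the Phobius calls and file all twelve as predicted membrane proteins.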